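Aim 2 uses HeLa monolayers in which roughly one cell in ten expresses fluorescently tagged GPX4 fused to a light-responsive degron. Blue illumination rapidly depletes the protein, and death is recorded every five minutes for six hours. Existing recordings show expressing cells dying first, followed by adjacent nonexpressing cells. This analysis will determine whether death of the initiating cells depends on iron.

The primary comparison will be 100 µM 2,2′-bipyridyl versus 0.1% DMSO, both present from before illumination onward. We will compare areas under percent-death curves for initiating cells, identified before exposure, and score neighbors separately. Rescue will support iron dependence. Bipyridyl was chosen because it crosses membranes, whereas poorly permeable deferoxamine can halt spread without protecting initiating cells, even after hours of pretreatment. Deferoxamine failure will therefore not count as iron independence. Since evidence for this distinction is limited and inconsistent across laboratories, a separate 100 µM deferoxamine arm will check it locally.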